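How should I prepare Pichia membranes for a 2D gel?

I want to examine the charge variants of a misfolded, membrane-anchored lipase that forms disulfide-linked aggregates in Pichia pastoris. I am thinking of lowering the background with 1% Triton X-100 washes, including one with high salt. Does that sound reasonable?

Your anchored aggregates would meet Triton before focusing buffer. For certain overexpressed single-pass proteins in Saccharomyces cerevisiae, that stops them dissolving. Pichia may behave similarly, so divide one preparation into unwashed, Triton-washed and identically washed detergent-free portions. Extract each in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, spin, and immunoblot equal proportions of input, washes, extract and pellet in reducing SDS buffer.

Poor extraction everywhere is inconclusive, so try reducing SDS. Good recovery everywhere means keep the wash. If Triton moves lipase into the pellet or washes, drop it.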